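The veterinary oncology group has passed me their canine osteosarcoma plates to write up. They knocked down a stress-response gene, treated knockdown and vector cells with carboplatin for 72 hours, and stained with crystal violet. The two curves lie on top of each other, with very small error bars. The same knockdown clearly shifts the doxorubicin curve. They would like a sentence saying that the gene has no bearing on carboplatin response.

I can't write that yet. Carboplatin-damaged cells may stay attached for days before dying, and they would stain alongside real survivors, so even tenfold resistance could be hidden. Small error bars only show repeatability, and the doxorubicin shift vouches only for doxorubicin's timing. Evidence for such masking is thin, so I'll check in these dog cells: parallel 72-hour and 120-hour exposures, three independent experiments, untreated wells still growing, and a knockdown-to-vector IC50 ratio at each time. Meanwhile I'll write, "No difference was detected after 72 hours; longer exposures were not tested."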